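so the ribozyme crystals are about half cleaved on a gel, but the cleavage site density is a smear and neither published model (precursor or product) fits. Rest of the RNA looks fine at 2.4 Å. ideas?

Most likely you're seeing cleaved and uncleaved RNA superimposed, so neither model fits alone. The published states may also differ from yours: precursors are often trapped with a 2'-deoxy or 2'-O-methyl group that can alter the local conformation, and product crystallized after cleavage can sit differently from product formed in the lattice.

Omit the nucleotide on each side of the cut, calculate a polder map, and build two conformers with occupancies fixed at the ratio from washed crystals. Assuming a small self-cleaving ribozyme, give the product a 2',3'-cyclic phosphate and a 5'-hydroxyl, and check that the software isn't bonding across the break. Restrain geometry tightly but let positions move. At 2.4 Å, occupancies and B factors won't separate reliably.

The most useful experiment is to get your own end states. Freeze some crystals as early as possible, and drive others to completion with time, higher pH or divalent metal, running siblings on a gel. If they're isomorphous, a late minus early difference map will show what moves.

If cleavage stalls at half, suspect religation or an inactive conformer. If fully cleaved crystals still show a smear, the ends are probably mobile, and I'd leave those atoms unmodelled. For a clean precursor, fall back on a noncleavable version of your own construct.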